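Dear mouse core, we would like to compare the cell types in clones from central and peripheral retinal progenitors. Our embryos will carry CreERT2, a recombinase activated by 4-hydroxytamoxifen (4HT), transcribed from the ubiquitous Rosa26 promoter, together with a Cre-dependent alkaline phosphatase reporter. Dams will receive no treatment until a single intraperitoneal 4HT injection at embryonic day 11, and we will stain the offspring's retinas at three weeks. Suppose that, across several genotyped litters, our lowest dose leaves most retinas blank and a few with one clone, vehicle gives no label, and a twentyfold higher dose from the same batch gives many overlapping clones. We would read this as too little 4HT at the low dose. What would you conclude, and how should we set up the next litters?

The 4HT goes into the dam, crosses the placenta and reaches retinal progenitors for a limited time. A few recombine the reporter, their descendants inherit it, and those that survive are stained at three weeks. I want to know whether a blank retina could arise along that path for some reason other than dose.

The pups might lack an allele, but they were genotyped. The drug might have degraded, or the recombinase might be absent from the early retina, but the same batch gives many clones at the higher dose. That result also shows that the reporter stays on and the stain works. A missed injection could blank one litter, though hardly produce the same sparse pattern across several.

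Could the rare clones be spontaneous recombination? With a ubiquitous driver that is conceivable, but vehicle gives nothing and labelling rises with dose. Could the dam's own tissues, or earlier exposure, have switched the reporter before day 11? She receives nothing beforehand, and an inherited recombined allele would label the whole retina, including in vehicle litters. I can drop both.

Then I wonder whether sparse labelling distorts the comparison. From what I know of the retina, the centre differentiates ahead of the periphery, so clones marked on the same day may differ in composition. That is part of the biology being measured, and it doesn't explain the blanks. Mostly zeros with occasional ones is simply what rare, independent events look like.

That leaves the choice of dose. If the low dose gives, say, one clone per five retinas, a fourfold increase would give nearly one per retina, assuming proportionality. The response may be steeper, so the next litters should bracket that value. A few well-separated clones per retina would still be easy to assign.

I am fairly confident that their reading is right and the low dose is just too low for a useful yield. I would keep the cross, timing and staining unchanged, try about three and six times that dose, and continue with whichever gives more clearly isolated clones.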